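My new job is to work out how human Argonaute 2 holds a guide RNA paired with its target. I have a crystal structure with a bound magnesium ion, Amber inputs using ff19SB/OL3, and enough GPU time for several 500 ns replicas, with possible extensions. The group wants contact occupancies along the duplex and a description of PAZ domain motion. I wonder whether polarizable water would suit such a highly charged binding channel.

Occupancies and domain motions are computed from whatever structures the force field produces, including damaged ones. With ff19SB/OL3, polarizable O3P makes the protein in folded RNA complexes more mobile and disorganizes some proteins within hundreds of nanoseconds. It starts at long loops and termini, and Argonaute has plenty of loops. The principal component spread grows too, so I could end up describing a failing fold as a loosening grip.

Why would that happen? Protein-water interactions may be out of balance with protein-protein interactions. Alternatively, brief equilibration, 4 fs steps and unrestrained metals could cause or worsen it. I don't need to settle that, because fixed-charge water preserves protein structure better and is my choice under either explanation.

First, I will build ff19SB/OL3 in OPC with matching ion parameters. My RNA is a fairly simple duplex, and Argonaute 2 keeps its overall fold in OPC for 500 ns. I will run at constant pressure and 310 K, taking 4 fs steps with hydrogen mass repartitioning.

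Second, I will prepare matched ff14SB/OL3 replicas in SPC/E with the ions for that water. OPC shouldn't stand alone, since in microsecond runs it disrupts some intricate RNA folds and much of the L1 stalk's protein-RNA interface.

Third, I will list native protein, interface and RNA tertiary contacts from the crystal structure and follow them across every trajectory. Where losses recur and persist in OPC but not in SPC/E, I will treat them as probable damage and open those frames in a viewer.

Fourth, I will watch the magnesium. Its release isn't my question, so if it leaves I will try restraints in a short run and see whether the site stays intact.

An intact complex at 500 ns promises nothing about later times. If the group wants microseconds, I will lead with ff14SB/OL3 in SPC/E and keep checking contacts through the final frame.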